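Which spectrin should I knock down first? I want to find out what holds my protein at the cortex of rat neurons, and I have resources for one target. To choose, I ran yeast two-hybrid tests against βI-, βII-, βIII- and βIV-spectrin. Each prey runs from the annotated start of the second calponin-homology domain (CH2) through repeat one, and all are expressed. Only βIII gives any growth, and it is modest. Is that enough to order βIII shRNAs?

Picking the winner from a panel of whole-domain preys is the normal move, but it may only identify the least inhibited construct. Each of yours includes the opening helix of CH2. In β-spectrins, this helix can hold a strong interaction near background even with CH1 absent, so your best target could be among the negatives.

Before ordering, align the four proteins and reclone each to begin just beyond that helix, at the position matching residue 185 of mouse βII. Leave the C-terminal ends unchanged. Run the new and old versions together on 3-aminotriazole from 0 to 200 mM, making sure to include 1, 2, 5 and 10 mM, and check expression again.

If one paralogue now stands out, and bait point mutations can abolish its signal, it is a better justified first target. If all four light up, distinguish shared binding from stickiness with those mutants and an unrelated bait. Growth is not an affinity measurement, and binding in yeast does not establish anchoring, so also check that your choice colocalizes with your protein in neurons.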